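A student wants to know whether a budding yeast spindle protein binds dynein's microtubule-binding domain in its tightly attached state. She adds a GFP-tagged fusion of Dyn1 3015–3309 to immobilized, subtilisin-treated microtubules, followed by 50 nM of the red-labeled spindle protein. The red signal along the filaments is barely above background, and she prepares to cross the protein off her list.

1. Is rejection justified?

No. This fragment behaves as the weak 89:82 stalk register, which lowers microtubule affinity severalfold and can partly conceal partner binding.

2. What should she test instead?

She should graft Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, confirm a microtubule Kd near 1 µM, and repeat the imaging.

3. What if the protein needs dynein's stalk?

She should fuse 3019–3309 to the synthetase, since starting four residues later gives the 85:82 register. Full strong binding also requires cross-linking K3077C to A3250C and keeping buffers non-reducing.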